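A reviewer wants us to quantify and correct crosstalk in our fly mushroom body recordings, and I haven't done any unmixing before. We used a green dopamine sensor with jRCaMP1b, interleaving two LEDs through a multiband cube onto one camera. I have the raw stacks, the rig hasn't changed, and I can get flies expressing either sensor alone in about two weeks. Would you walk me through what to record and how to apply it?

You can most likely correct your existing stacks by linear unmixing, using coefficients from the single-sensor flies. Expect mainly jRCaMP1b leaking into the green frames, because blue light excites it and the multiband cube passes its emission.

Record about five flies per sensor with the original driver, filters, LED powers, exposures, interleaving and stimuli. Include a few nonexpressing flies for autofluorescence, plus dark frames. While you wait, run each LED alone to check that light doesn't spill into the other's frames.

If you used a lime (565 nm) LED, its secondary 425 nm peak may pass the exciter and excite the dopamine sensor. Image dopamine-only flies with and without a 450 nm longpass on that LED. If red frames dim beyond ordinary transmission loss, keep the filter, recalibrate and repeat affected recordings, since the sensor may respond differently under violet, making unmixing unreliable.

Subtract dark offset and background, keeping raw intensity units. In jRCaMP1b-only flies, plot green-frame against red-frame intensity through large responses, interpolating to matching times. The slope is a. In dopamine-only flies, plot red against green to get b, which should be near zero. Don't fit these in dual-sensor flies, where you would remove real covariation.

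Prepare your experimental stacks the same way. With measured intensities G and R, corrected green is (G − aR)/(1 − ab), and corrected red is (R − bG)/(1 − ab). Only then calculate ΔF/F. If LED powers varied between sessions, calibrate each combination.

Validate on control flies left out of the fit, whose empty channel should go flat. Give the reviewer both coefficients with confidence intervals, traces before and after correction, and your main result recalculated at both ends of those intervals.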